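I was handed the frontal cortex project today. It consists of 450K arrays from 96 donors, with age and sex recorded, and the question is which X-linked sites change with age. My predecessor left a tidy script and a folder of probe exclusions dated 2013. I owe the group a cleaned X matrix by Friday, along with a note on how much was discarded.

These signals come from probes binding each donor's DNA, so an inherited variant can masquerade as methylation. I can only remove such probes where my list has entries. If the folder holds Chen's lists, the cross-reactive one reaches X and Y, but the polymorphic one skips both. Scaling its overall rate would give me imaginary removals.

I'll therefore look up every listed probe in the manifest and total each file by chromosome. Then I'll use a recent annotation with confirmed X coverage, anticipating around 150–180 X losses for allele frequencies over 1%. A zero would mean X is still unfiltered.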